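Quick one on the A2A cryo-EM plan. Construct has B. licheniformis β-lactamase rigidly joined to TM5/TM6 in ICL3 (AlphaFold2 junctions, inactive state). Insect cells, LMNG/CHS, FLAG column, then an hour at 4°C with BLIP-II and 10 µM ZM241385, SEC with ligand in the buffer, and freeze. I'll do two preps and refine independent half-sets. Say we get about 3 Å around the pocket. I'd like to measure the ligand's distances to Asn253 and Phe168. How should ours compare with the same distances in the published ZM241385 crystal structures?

Let's ride along with the receptor. From the moment it folds, TM5 and TM6 are tied to β-lactamase. Could that strain reach the pocket? Asn253 is on TM6, so it's a fair question, but the fusion sits across the membrane from the ligand. We designed it for the inactive state, which ZM241385 favours, and crystal structures with different ICL3 fusions or stabilising mutations preserve essentially the same core contacts. We'd need a local shift of roughly 0.5 Å or more to notice, and that is unlikely.

Next the receptor is extracted and crosses the FLAG column, apparently without ligand. Some molecules may unfold, but LMNG/CHS is gentle, and SEC and particle classification should remove most casualties. That mainly costs yield.

Then it spends an hour with 10 µM ligand, thousands of times its dissociation constant, while BLIP-II binds the distant fusion. Ligand remains available through SEC, so even allowing for partitioning into micelles, the pocket should stay occupied through blotting and freezing.

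So we expect our distances to match the crystal structures within coordinate error, roughly 0.3 to 0.5 Å at this resolution. Asn253 should make hydrogen bonds of about 3 Å to the exocyclic amine and the furan oxygen, the latter often slightly longer, and Phe168 should stack about 3.5 Å from the bicyclic core. We should compare identical atom pairs against a high-resolution structure and treat differences of a few tenths as agreement. The flexible hydroxyphenyl tail may differ without changing those contacts.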